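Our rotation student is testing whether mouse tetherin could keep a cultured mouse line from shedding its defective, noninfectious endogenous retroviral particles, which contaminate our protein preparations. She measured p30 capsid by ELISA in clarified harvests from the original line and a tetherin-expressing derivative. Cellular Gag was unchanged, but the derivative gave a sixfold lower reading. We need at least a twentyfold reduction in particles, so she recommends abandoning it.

Rejecting the line now could discard one that meets the target. Tetherin need not retain soluble p30, which may account for most of the residual reading. Sixfold is probably a floor; with p24, 5–8-fold in medium can mean around 20–40-fold in particles.

Evidence across labs is inconsistent, so she should check these cells directly. She should pellet equal harvest volumes for three hours at 23,000 g, confirm that pelleted and unpelleted antigen total the input, and judge the target by the original-to-derivative ratio of pellet p30.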